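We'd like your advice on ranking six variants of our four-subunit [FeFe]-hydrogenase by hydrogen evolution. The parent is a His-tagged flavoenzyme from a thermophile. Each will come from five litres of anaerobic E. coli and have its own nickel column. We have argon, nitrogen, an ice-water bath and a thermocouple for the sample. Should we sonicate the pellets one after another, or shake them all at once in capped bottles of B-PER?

People usually object that a probe heats the sample, but with ice water and a thermocouple you can simply pause before it warms.

The larger issue is that you'll attribute differences to sequence after passing every protein through a step that may itself remove activity. Treating samples alike doesn't ensure that they suffer alike, and if all of them fall close to background, there's little left to rank. Good recovery offers no reassurance, because an inactive protein keeps its tag.

With B-PER, expect the parent to purify but lose most of its hydrogen evolution. How each variant would fare is unknown, so your winner might merely be the one that best withstands lysis, while a faster enzyme gets discarded. We also don't know whether the loss reflects the detergent, oxidation or escaping cofactor, which is why the buffer has to accompany the method.

Take the extra time and sonicate. Suspend each pellet in 50 mL of nitrogen-saturated loading buffer with 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Keep argon over pellets, suspensions and extracts, and you can recover active enzyme without lysing in a capped bottle. Run 5 seconds on and 5 off at about 20% amplitude for 40 minutes, below 10 °C. Clarify and load each promptly, include the parent in every session, and compare activity per milligram in both extracts and eluates.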